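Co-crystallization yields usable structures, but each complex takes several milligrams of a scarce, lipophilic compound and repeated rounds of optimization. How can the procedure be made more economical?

The biggest saving usually comes from forming the complex in dilute solution and then concentrating it. A lipophilic compound added at millimolar concentration largely precipitates, whereas you only need enough to fill the site and keep the free concentration about ten times above Kd. For 1 mg of a 30 kDa protein, a threefold excess of a 450 Da compound is just 45 µg.

1. Make one stock and aliquot it. Half a milligram of that compound gives about 55 µL at 20 mM in DMSO, enough for roughly ten such preparations.
2. Dilute the protein to 1 mg/mL and mix in two to three equivalents, keeping DMSO below 2%. Incubate for a few hours or overnight at 4 °C, concentrate, and spin. Avoid subsequent gel filtration, which can strip the ligand.
3. Set drops of 100 to 200 nL in a narrow grid around the known condition. A 96-well plate then takes only 10 to 20 µL of complex. Avoid microbatch under oil, which extracts greasy compounds.
4. Microseed to cut the optimization rounds. Crush existing crystals in 50 µL of reservoir, test tenfold dilutions at slightly reduced precipitant, and freeze aliquots. One stock often serves a whole series.
5. Work out seeding and cryoprotection with apo protein or a plentiful analogue. Include the real compound in the final cryoprotectant, making only a few microlitres.

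If you have apo crystals with an accessible site, soaking is cheaper still, since a 2 µL drop at 1 mM contains about 1 µg. Start with 5% DMSO and compare one hour with overnight. Crystals holding a weak, soluble ligand can also work by exchange. Stay with co-crystallization if soaking cracks the crystals or binding requires a conformational change.

Should occupancy fall with the dilute method, suspect weak binding or adsorption to the concentrator membrane, and add another equivalent after concentrating. Check the first difference map before committing the remaining compounds.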